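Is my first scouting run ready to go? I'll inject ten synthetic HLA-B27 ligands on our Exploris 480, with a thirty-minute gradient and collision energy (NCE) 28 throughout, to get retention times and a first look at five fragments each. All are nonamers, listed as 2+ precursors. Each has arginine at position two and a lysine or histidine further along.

Using one setting for assorted molecules can hide the merits of those that need something quite different, much as standard calcium buffer exaggerates the poor protein binding of a modified yeast sugar polymer. That takes candidates whose working range is far from the setting.

In HCD, the warning sign is a charge greater than the count of Arg, Lys and His. The extra proton probably promotes cleavage, and the best energy can drop to the mid-teens, perhaps ten below the next lower charge state, even when judged on the fifth strongest fragment.

Your precursors each have two charges and at least two basic residues, so none meets that description. For such ions, 26 to 30 is the recommended place to start, and a start is what a scouting run needs. Run it at 28 as written.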